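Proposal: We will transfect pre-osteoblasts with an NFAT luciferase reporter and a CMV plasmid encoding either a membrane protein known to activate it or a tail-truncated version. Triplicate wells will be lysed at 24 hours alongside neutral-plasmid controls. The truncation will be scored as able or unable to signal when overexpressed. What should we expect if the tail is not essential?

Review: Two versions of a protein will be made in excess for a whole day, and excess can distort comparisons. In seedlings, too much of a working phosphate transporter raises phosphate loss just as deleting it does, probably because some reaches the cell surface. In reporter assays like yours, unequal variants can converge, probably because the response saturates.

That misleads anyone who is ranking them, but your score is yes or no. A ceiling can make a weak activator resemble a strong one, yet it cannot bring an active protein down to the control level.

If the tail is not essential, expect both constructs to exceed the neutral control. Keep the 24-hour harvest and score the truncation as proposed.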